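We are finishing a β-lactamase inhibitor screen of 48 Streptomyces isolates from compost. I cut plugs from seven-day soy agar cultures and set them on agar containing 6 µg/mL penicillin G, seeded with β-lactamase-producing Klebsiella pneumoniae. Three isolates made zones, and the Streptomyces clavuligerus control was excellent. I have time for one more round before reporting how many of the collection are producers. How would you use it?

Most people would repeat the same plates in triplicate, but that would reproduce any false negatives. At 6 µg/mL, partly inhibited β-lactamase probably still protects the lawn. Your control makes so much clavulanic acid that it cannot expose this weakness. Spend the round on penicillin dose instead.

1. Add 0, 10 or 100 µL of 60 mg/mL penicillin G to 100 mL portions of indicator agar, giving 0, 6 and 60 µg/mL.
2. Put day 7–8 plugs of every isolate on all three, with younger and older samples and a known weak producer if available.
3. Verify that sterile plugs give no zone and the 60 µg/mL lawn is confluent. If it thins, use the highest concentration that allows even growth.
4. Count penicillin-dependent zones as candidates, with those confined to 60 suggesting weaker activity. A zone without penicillin indicates an antibiotic, which could conceal an inhibitor.
5. Confirm that methanol extracts block nitrocefin hydrolysis by cell-free indicator extract, including a solvent control.

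Report the rest as "not detected," giving medium, age and doses. The higher dose rests on limited evidence, so only your retest can show whether the count rises.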